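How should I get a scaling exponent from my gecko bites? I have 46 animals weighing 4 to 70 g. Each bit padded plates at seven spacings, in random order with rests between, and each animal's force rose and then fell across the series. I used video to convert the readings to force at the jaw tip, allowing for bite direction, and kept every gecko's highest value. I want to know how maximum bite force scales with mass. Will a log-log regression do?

Yes. Regress the log of each gecko's highest force on the log of its mass, with one point per animal, and report the slope with its confidence interval. Compare that interval with two thirds, the expectation for geometrically similar animals with equal muscle stress.

I would answer differently if everyone had bitten at a single spacing. Bite force depends on opening angle, and the best angle can change with body size. Small and large animals may then deliver different fractions of their maximum, which tilts the slope in either direction. In that case you would have to estimate the optimum for each size class and convert the readings to peak force before regressing.

However, you tested every gecko at seven spacings and saw its force rise and fall. You have therefore bracketed each individual's peak, wherever it happens to lie, and an angle correction has nothing to restore. Bite position and direction are already dealt with too. Look over the residuals for curvature and outliers as you normally would, and write it up.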